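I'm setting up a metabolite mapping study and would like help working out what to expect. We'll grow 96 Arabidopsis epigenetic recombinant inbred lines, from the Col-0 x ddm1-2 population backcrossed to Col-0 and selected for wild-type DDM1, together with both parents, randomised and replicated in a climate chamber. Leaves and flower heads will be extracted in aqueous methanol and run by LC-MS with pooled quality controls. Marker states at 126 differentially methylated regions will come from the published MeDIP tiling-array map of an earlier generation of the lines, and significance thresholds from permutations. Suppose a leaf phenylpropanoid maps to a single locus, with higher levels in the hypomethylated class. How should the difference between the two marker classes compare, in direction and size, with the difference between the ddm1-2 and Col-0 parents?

A chromosome segment inherited from ddm1-2 enters these lines short of methylation and then passes through successive generations with functional DDM1. Where small RNAs still target it, methylation can return, largely in the early generations. Elsewhere, maintenance enzymes have no pattern to copy at replication, so the segment stays hypomethylated into the harvested leaf.

One concern is that the plants no longer match their published marker states. However, these markers were chosen for stable inheritance, and the readily reverting regions had mostly reverted before typing. As a rough illustration, misclassifying 5% of each marker class would shrink the contrast by about 10%. Erasing it would require the markers to become essentially uninformative, which is implausible over a few generations.

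A second concern is that the mutant parent's leaf experiences something different. It lacks DDM1 function and carries hypomethylation across the genome, whereas an average line inherits only about a quarter of its genome from that parent. The marker contrast isolates one region while the others largely average out. The parental contrast adds all regions together, along with effects that disappear once DDM1 is restored. Opposing effects would make the parental gap smaller than the locus effect, but would have to outweigh that locus to reverse the sign. Finding only one locus gives no hint of an equally strong inherited opponent, although small effects and those confined to the mutant remain unseen.

The likeliest result is therefore the same direction, with ddm1-2 above Col-0, and a class difference that is a substantial part of the parental difference, approaching all of it if the locus dominates. The expected split of roughly 24 to 72 lines reduces precision but does not scale down the contrast, because both classes are essentially homozygous. The parental gap is not a strict ceiling, particularly since effects that just pass the threshold in 96 lines tend to be overestimated.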